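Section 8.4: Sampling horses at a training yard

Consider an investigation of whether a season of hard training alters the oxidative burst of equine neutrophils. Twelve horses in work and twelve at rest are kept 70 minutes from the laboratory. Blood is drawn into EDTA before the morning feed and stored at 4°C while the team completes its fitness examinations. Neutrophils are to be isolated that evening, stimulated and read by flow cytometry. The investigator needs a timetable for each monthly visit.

The blood must leave before the team does. Neutrophils are short-lived, and refrigeration does not stop their apoptosis. In bovine blood, viability stays near 90% for about three hours but falls to around 80% by six, when oxidative burst is also weaker. Substituting acid citrate dextrose for EDTA gains no time.

Build the timetable backwards from an isolation start no later than three hours after the first horse is bled:

Bleeding window = 180 minutes − packing − travel − handover − safety margin.

With 10 minutes for packing, 70 for travel, 10 for handover and 30 in reserve, the window is 60 minutes. Book a courier, and divide the horses into batches if they cannot all be bled within it. Alternate working and resting horses, and record every tube's delay.

The limit comes from sparse cattle evidence and must be validated for horses. Process paired tubes immediately and at the longest planned delay, staining with a granulocyte marker, annexin V and propidium iodide. Compare burst, and count how many individual preparations retain at least 80% double-negative neutrophils.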